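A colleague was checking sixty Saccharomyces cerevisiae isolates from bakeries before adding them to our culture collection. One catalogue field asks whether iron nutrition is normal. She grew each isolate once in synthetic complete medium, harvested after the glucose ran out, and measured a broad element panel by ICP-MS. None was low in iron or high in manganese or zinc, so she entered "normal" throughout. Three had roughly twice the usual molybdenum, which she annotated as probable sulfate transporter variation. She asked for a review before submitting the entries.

The entries should wait, particularly those three. Well-fed yeast with defective high-affinity iron uptake can show raised molybdenum while iron, copper, cobalt, manganese and zinc look ordinary. The first explanation to test is therefore iron deficiency, including a shortage of the copper that iron uptake requires.

The Mo-only profile has just one screen behind it, and bakery isolates may behave differently. She should proceed as follows.

1. Confirm that the medium supplies enough molybdate to quantify in cells. Run fet3Δ, ftr1Δ, ctr1Δ and iron-limited wild type beside the untreated parent, using her harvest time and washes. Check that Mo rises, and inspect Fe and Cu.

2. Regrow four cultures per isolate, because single cultures may miss about half the hits. Measure Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, plus Co and Cd if supplied.

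3. Correct for biomass and plate, then compute Z = (isolate value − reference median) / robust standard deviation. Flag Mo above 3.5, or Fe or Cu below −3.5, since uptake defects do lower those metals in some labs. Adjust the cutoffs using control recovery and the false discovery rate.

4. Sort the high-Mo isolates provisionally. Mo alone, or with low Fe or Cu, points to iron uptake, iron handling or copper supply. Low K and Mn favor mitochondrial dysfunction, the main alternative. Low Mg, P and Co suggest a vacuolar ATPase defect.

5. Before pursuing sulfate transport, test growth with an iron chelator, iron-regulon induction, and whether extra iron or copper restores growth and normal Mo. Check glycerol growth with and without the supplements, and record spent-medium pH, since acidity might promote molybdate binding to cell walls.

The catalogue should rely on those functional tests. Some mitochondrial and transcription defects also raise Mo alone, and many iron defects leave it unchanged.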